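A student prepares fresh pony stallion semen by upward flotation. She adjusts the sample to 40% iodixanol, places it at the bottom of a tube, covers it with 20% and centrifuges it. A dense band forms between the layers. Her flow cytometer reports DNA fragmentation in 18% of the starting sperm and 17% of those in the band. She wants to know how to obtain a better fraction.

Such readings arise when healthy and damaged sperm both rise through the loading medium and stop at the same boundary.

**1. Why would flotation leave fragmentation almost unchanged?**

Dead and fragmented sperm mostly lie between 1.163 and 1.215 g/ml, the densities of 30% and 40% iodixanol. They should therefore float out of 40% along with the good cells.

**2. Which arrangement separates them?**

Starting at 30% sends most intact cells up and damaged cells down. Extend gel-free semen 1:1, then add an equal volume of 60% stock. Sandwich 2 ml between 2 ml of 40% below and 2 ml of 20% above. After 20 minutes at 1,000 × g at room temperature, skim off the malformed surface cells and take the 20%/30% interface.

**3. How should she confirm the separation?**

These boundaries rest on few animals, so she should measure fragmentation, viability, motility and morphology in the input and all three bands. The damage should gather on the 40% cushion, with around half the sperm in the middle band.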